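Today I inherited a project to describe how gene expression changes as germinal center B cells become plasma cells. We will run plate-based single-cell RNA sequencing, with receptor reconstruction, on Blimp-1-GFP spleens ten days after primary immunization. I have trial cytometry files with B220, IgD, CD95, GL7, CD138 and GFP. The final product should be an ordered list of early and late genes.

An ordering needs both ends of the process. If I take GFP-positive cells from the usual germinal center gate, I will cut off the late end, because GL7 seems to fall as Blimp-1 climbs. If I just remove the GL7 requirement, I will add dim, mostly germline cells, probably extrafollicular, which the software could mistake for an early step.

So I need both markers on one plot, within B220-positive, IgD-low, CD95-positive cells. Wild-type germinal center cells will set the GFP threshold, and the onset of CD138 will help separate dim from bright. Where GL7 is positive, I keep both dim and bright. Where it is low or absent, I keep only bright. Reporter-negative germinal center cells supply the starting point. Conventional B220-intermediate, CD138-positive plasma cells are largely unmutated now, so I'll use index data to trim that border.

These assignments rest on little data. Before ordering anything, I'll compare receptor mutations in kept and rejected fractions against follicular B cell background. Even then, ancestry will be an inference.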